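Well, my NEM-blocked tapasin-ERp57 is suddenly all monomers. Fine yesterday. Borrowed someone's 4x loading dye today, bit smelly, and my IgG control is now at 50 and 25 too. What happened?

The borrowed dye almost certainly contains a reducing agent, probably beta-mercaptoethanol given the smell. Your IgG has split into its 50 kDa heavy and 25 kDa light chains, and the disulfide joining tapasin to ERp57 went the same way. NEM only caps free thiols, so it can't protect an existing disulfide from excess reductant.

Anything that hasn't touched that dye should be fine. For the rerun:

1. Take a fresh aliquot of your NEM-blocked material, since the reduced samples can't be usefully rescued.
2. Use yesterday's dye, or make nonreducing 4x with 250 mM Tris at pH 6.8, 8% SDS, 40% glycerol and 0.02% bromophenol blue. Heat as you did yesterday.
3. Include the IgG again. For confirmation, also run some in the borrowed dye at the far end of the gel, leaving two or three empty lanes because mercaptoethanol diffuses sideways.

You should see IgG back at about 150 kDa and the conjugate at roughly 110 kDa. If IgG still splits in clean dye, rinse the tank and use fresh running buffer and a new IgG aliquot. If only the conjugate stays monomeric, prepare another sample with freshly dissolved NEM. It's worth keeping your own tube marked as nonreducing, since people often add mercaptoethanol without relabeling.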